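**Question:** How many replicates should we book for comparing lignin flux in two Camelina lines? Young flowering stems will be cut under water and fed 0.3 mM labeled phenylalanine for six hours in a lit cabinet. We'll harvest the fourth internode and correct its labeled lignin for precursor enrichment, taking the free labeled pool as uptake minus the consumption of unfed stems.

**Best answer:** Most people would worry about air blocking the xylem and adding scatter, but cutting under water takes care of that.

I'd look at the pool you get by difference. Whatever escapes the bookkeeping ends up in such a figure, and replication can't remove the bias. Scoring rehydration as drink minus urine has this flaw, because water lost in stool is recorded as kept by the body.

Your unrecorded loss is any extra label consumed below the fourth internode or sent elsewhere. You would overstate enrichment and so understate flux, perhaps unequally in the two lines.

In cut Arabidopsis stems, free label is 20–30 times scarcer above the first 2 cm, despite even native pools. The lignifying base probably takes it, and feeding itself appears to speed that up. For Camelina this is only a suspicion, so settle it before booking anything. In each line, rinse consecutive 2 cm segments and measure labeled and unlabeled phenylalanine. A basal sink should show as a steep fall in the labeled form alone. If you see that, switch to the basal 2 cm, start with about ten segments per pool, and follow labeled lignin and measured enrichment over time. Choose your replicate number from the variation among those pools.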